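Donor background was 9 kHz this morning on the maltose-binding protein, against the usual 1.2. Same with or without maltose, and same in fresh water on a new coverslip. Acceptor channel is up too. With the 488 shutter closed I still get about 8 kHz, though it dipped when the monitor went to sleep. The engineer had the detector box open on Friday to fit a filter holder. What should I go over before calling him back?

Room light is almost certainly leaking in where the box was opened. The counts persist without the laser, and the monitor affects them.

1. With the shutter closed, turn off the lights and monitor, then cover the box with blackout cloth, leaving vents clear. Counts should approach the detectors' dark rates, typically a few hundred hertz or less.
2. Uncover it and pass a dim torch around the holder, lid and cable entries, watching for jumps.
3. With the detectors off, check for an unseated lid, pinched gasket, missing screw or open slot. Reseat, then seal with black aluminium tape.
4. Confirm that you get about 1.2 kHz under normal measuring conditions.

Call him if the holder won't seal, or if counts stay high in complete darkness, which could mean an overexposed detector.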